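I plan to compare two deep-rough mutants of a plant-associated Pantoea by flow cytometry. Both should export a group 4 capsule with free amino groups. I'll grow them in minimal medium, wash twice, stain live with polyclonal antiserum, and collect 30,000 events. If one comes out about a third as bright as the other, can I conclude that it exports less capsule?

Best answer: Your protocol leaves the sample untreated, presumably because treatment is supposed to spoil what you want to detect. That supposition often fails, since an assay may need just one tough portion of a molecule. Collagen IV, for instance, still gives a prominent mass spectrometry signal after digestion with collagenase, probably because its end domains resist the enzyme.

For you, the feared treatment is formaldehyde and the tough portion would be the epitopes. Polyclonal binding to at least one amino-bearing capsule withstands fixation, and on deep-rough cells it is the live staining that can be faint and irreproducible. Loose polymer probably comes off in handling, whereas formaldehyde secures it through those amino groups. If Pantoea behaves likewise, which needs checking, your dim mutant might export plenty and merely hold it less well.

Before concluding anything, try fixing ahead of the washes. Split several independent cultures of each mutant. Spin one portion down gently, resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin, and agitate overnight at room temperature. Then wash and stain, with polymer-negative and preimmune controls for both treatments. If handling explains the gap, fixation should narrow it. Base your comparison on fixed cells if they give brighter, more consistent signals with clean controls.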